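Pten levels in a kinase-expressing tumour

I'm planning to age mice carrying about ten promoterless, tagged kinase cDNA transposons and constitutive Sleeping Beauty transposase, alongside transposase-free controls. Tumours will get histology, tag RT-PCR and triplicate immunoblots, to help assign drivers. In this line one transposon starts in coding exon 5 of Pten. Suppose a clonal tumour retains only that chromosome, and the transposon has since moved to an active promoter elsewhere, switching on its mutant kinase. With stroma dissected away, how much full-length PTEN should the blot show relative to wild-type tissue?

My first instinct is that once the transposon leaves, Pten is repaired and the remaining chromosome makes normal protein. But if I wrongly credited this tumour to the kinase alone, what would histology and tag RT-PCR have missed? Neither examines the donor site.

Sleeping Beauty duplicates a TA on insertion and usually leaves a five-base footprint on excision, CAGTA or CTGTA. In coding exon 5, that shifts the reading frame within the phosphatase domain, giving a premature stop and probably nonsense-mediated decay. The tumour has lost the wild-type homologue, so nothing compensates. Precise or in-frame repair is possible, but it is the minority outcome, and selection would favour cells lacking PTEN.

Could footprints elsewhere also confuse me? With about ten transposons and only 1–2% of the genome coding, few should hit an exon, let alone a driver. This footprint matters because the transposon starts in one.

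So I expect essentially no full-length PTEN, apart from a trace from residual normal cells. The tumour is Pten-null even though the transposon has gone, and I can't assign it to the kinase alone. I would sequence across the exon 5 donor site and compare with tumours from lines whose starting insertions spare Pten.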